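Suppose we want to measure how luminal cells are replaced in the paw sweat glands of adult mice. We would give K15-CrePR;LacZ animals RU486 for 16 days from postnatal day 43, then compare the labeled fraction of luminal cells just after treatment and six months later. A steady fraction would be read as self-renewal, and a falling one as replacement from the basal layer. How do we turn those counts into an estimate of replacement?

Induction from day 43 labels myoepithelial cells as well as luminal cells, which changes what dilution can reveal.

Let L and M be the initial labeled fractions of the luminal and myoepithelial layers. If a fraction r of the final luminal population descends from myoepithelium, and labeled cells behave like their neighbors, the final labeled fraction is F = (1 − r)L + rM. Thus r = (L − F)/(L − M).

The obvious estimate, 1 − F/L, requires M to be zero. When M is near L, even extensive replacement leaves F steady.

We therefore need good luminal labeling with M near zero. Dosing on days 5–9 reportedly achieves this, though not all laboratories see the same pattern. Test your reporter and dose by counting each layer at day 22 with K8 and p63, and require nearly blank, separately housed vehicle controls. Give no later doses, and stain both groups at the adult baseline and the endpoint, because leak would also raise F.

Replace the day 43 schedule with this pilot, and begin the chase once it passes.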